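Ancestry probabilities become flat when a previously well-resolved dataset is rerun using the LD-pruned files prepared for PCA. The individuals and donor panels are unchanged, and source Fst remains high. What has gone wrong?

The pruning is almost certainly the cause. PCA benefits from roughly independent markers, but haplotype painting gets its information from runs of linked SNPs, which pruning deliberately removes. With few markers per tract, probabilities drift towards the genome-wide proportions. Fst stays high because it measures allele frequency differences, regardless of marker density.

Go back to the unpruned, phased files, keeping ordinary quality filters such as 95% call rate and a minor allele frequency around 1%. Test one chromosome first with the original settings. If the sharp tracts return, rerun the rest.

If you need a smaller marker set, check whether the PCA preparation also damaged the files. PLINK bed format discards phase, and conversion can swap alleles or leave genetic positions at zero. Extract the pruned SNP list directly from the original phased VCF with bcftools and paint that chromosome again. If it resolves well, the conversion was responsible. If it stays flat, you need more markers. Also revisit any window size defined in SNPs, since each window now spans more of the chromosome.

To save computing time, run chromosomes in parallel before resorting to thinning. If only pruned genotypes survive, a frequency-based method such as Ancestry_HMM may recover the longer tracts, with coarser boundaries.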